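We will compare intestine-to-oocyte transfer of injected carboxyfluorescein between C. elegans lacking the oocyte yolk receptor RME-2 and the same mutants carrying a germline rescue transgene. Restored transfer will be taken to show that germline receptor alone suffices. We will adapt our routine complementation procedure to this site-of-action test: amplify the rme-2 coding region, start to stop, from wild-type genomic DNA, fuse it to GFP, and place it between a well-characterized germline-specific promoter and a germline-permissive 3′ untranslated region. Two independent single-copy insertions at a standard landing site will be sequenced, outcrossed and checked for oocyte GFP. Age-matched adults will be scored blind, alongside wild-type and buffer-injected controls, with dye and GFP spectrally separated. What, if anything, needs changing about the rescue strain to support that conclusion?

Your conclusion needs the transgene to make working receptor in the germline and nowhere else that matters. Single-copy insertion, sequencing and outcrossing address array misexpression, construct errors and background mutations. Silencing or a disruptive GFP fusion could cause a failed rescue, but wouldn't explain a successful one. Blind scoring, spectral separation and buffer controls protect the dye readout.

That leaves where the receptor is made. Your promoter and 3′ untranslated region are appropriate, but amplifying from start to stop on genomic DNA also brings along the native rme-2 introns. This is harmless in routine complementation, where any expression that restores function will do. In a site-of-action test it matters, because worm introns can contain enhancers or internal promoters that act beyond the tissue specified by your chosen promoter.

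I don't know that these introns do so, and RME-2's familiar oocyte expression makes your interpretation plausible. However, a small somatic contribution, for example in the intestine or gonadal sheath along the dye's route, is exactly what this experiment is meant to exclude. Both insertions would carry the same introns, so their agreement wouldn't exclude it. Oocyte GFP confirms presence in the germline, while weak expression elsewhere could go unseen, especially against gut autofluorescence.

Removing the native introns needn't sacrifice expression, since synthetic introns can supply the benefit of splicing. It is also a small change at the cloning stage.

I would therefore replace the genomic coding region with rme-2 cDNA, fused to a germline-compatible GFP containing synthetic introns, and keep the rest of your design. When checking oocyte GFP, also inspect the intestine and sheath against non-transgenic animals. Restored transfer in both lines, with GFP confined to the germline, would then support your conclusion that germline receptor suffices.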